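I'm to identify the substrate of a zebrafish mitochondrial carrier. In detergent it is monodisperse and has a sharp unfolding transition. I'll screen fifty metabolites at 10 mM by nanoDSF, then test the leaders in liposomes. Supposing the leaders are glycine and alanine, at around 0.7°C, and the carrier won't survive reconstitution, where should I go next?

Most people would fear that the protein was misfolded from the outset, but its clean transition and monodispersity argue against that. My concern is that an indirect signal from a lone target would become my entire case. Without another target, effects common to the family pass for individual preferences. I might commission knockout fish and amino acid measurements around a false lead.

These two compounds can raise a detergent-purified mitochondrial carrier's melting temperature by roughly 0.5 to 1°C at 10 mM, whatever it transports. The cause is unknown. Consistent repeats, their similarity and forty-eight failures wouldn't make them substrates.

So I'd stay with nanoDSF and borrow the dicarboxylate, phosphate and ADP/ATP carriers. All four proteins would get each hit at 10 and 50 mM in matched conditions, with shifts taken from their own baselines. Shared stabilisation would send me to a larger library. A shift selective for mine would justify seeking genetic or metabolomic support.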